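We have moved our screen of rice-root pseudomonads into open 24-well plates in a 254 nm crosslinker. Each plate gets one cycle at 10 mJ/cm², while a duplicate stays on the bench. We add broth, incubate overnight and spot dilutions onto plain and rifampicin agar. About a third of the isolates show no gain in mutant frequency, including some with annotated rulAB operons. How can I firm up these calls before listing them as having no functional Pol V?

Most people would first add replicate plates, but those would reproduce any bias from the setting. Your 10 mJ/cm² equals 100 J/m², which may leave sensitive isolates with too few survivors to yield induced mutants. Overnight incubation disguises this, and several rulAB copies are no guarantee of tolerance. Gentler exposure can uncover increases from a few times background to dozens of times.

Spend the plates on different doses instead: 0, 0.2, 0.5, 1, 2 and 10 mJ/cm². Verify delivery with a UV-C meter, because very short cycles may be inaccurate. Fill wells from independent mid-exponential cultures at matching density and depth in one medium, including controls with and without Pol V.

Sample for survival before adding broth. Following dark incubation, express each median mutant frequency relative to the unexposed median, and use rank tests with a multiplicity correction. Support for this range is limited, so move lower if your smallest exposure gives the peak or kills heavily.

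Meanwhile, mark those isolates inconclusive. Establishing Pol V's role takes genetics, preferably deletion and complementation.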